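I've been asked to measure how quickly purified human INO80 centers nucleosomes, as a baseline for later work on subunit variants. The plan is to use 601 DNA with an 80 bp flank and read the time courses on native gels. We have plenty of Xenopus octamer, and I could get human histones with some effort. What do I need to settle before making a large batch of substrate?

The histone source comes first. I know it matters for the budding yeast enzyme, which moves nucleosomes containing its own H2A, H2B and H3 about fifty times faster than frog ones at 10°C. No such effect is established for vertebrate INO80, so I can't carry that number over, and I can't assume the two sources are equivalent either. A small comparison will decide it.

I'll assemble one small batch with human histones and one with Xenopus histones, on the same DNA preparation. Each gets 40 nM enzyme for 10 nM nucleosomes, in the same buffer at the same temperature and ATP level, with its own no-ATP control. I'll run the time courses side by side. If either plateaus before I can sample it, I'll cool both or lower the ATP in both, since two finished reactions look alike whatever their rates.

If the fitted rates agree within about twofold, I'll scale up with our Xenopus stock for the kinetics. If they differ by more, in either direction, I'll make the large batch with human histones.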